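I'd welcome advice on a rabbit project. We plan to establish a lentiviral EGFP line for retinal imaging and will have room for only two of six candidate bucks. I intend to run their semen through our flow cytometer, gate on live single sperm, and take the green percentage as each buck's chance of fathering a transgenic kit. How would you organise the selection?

A cytometer produces that percentage by counting events brighter than a line you draw. If all the sperm brighten slightly together, part of the peak crosses the line, whatever genes those cells contain. This happens in EGFP marmosets, where a non-carrier with a transgenic littermate can reach about one sperm in three while a founder below one in ten sires transgenic young. The cause is unresolved, so rabbits can't be presumed safe. I would begin with the approach used for marmosets.

Split each ejaculate and put one portion into transgene PCR, with a host-gene control, wild-type DNA and a carrier dilution series. This is the result that matters most. If you run the remainder by flow, gate against two or three wild-type bucks from wholly wild-type litters.

For confirmation, culture skin fibroblasts, freeze them, thaw them and regrow them for 5 days or more before PCR with beta-actin. In marmosets, blood and untreated skin can report a sibling's transgene.

Keep two bucks positive in both tests, and check transmission by genotyping their first kits.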